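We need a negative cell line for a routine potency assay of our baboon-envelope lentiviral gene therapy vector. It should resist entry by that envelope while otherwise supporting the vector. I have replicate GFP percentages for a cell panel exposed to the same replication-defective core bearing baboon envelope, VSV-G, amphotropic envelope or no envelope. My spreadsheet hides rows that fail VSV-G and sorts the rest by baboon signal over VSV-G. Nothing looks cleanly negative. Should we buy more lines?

Unhide those rows before buying anything. A line that fails VSV-G may have a block specific to that entry route, and could still be exactly the control you need.

1. Set a detection threshold for each line from its replicate, dose-matched envelope-free wells.
2. Restore every line in which any envelope reproducibly passes. Baboon or amphotropic signal establishes that the core functions just as well as VSV-G signal does.
3. Among these lines, look for undetectable baboon signal from a stock known to work on susceptible cells. An amphotropic-positive line qualifies even with no VSV-G signal.
4. Delete the ratio column. A weak denominator can make a trace of baboon signal look substantial. Report undetected entry as an upper bound.
5. Retest candidates with a later reading. If only one envelope works, verify it with a blocking antibody or receptor knockdown.

Do not choose a line that is negative with everything, since it might be unable to express the vector at all. Even for a good candidate the entry block is inferred, so confirm it with an independent entry assay during qualification.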